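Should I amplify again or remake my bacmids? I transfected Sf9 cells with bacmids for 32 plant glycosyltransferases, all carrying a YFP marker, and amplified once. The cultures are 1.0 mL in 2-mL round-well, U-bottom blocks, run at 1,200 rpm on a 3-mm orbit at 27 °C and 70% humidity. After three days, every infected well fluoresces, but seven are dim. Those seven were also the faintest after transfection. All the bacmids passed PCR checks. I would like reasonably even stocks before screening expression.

Amplify again. Wells that start with a weak transfection often need another round to catch up.

Uneven wells in these blocks can have a mechanical cause. Sf9 cells swell after infection and sink faster, so at 800-1,000 rpm on a 3-mm orbit they can settle even though uninfected cells grow well. In that case, you would need to correct the shaking first. You are already at 1,200 rpm, which suits this orbit, well shape and volume, and your dim wells trace back to the transfection. Leave the shaker as it is and proceed normally.

1. Dispense healthy, log-phase Sf9 into a fresh block at your usual amplification density, for a final volume of 1.0 mL per well. Reserve a few wells as uninfected controls.
2. Spin down the first amplification and transfer your usual small inoculum of each supernatant to the new block, changing tips between wells. Store the remainder at 4 °C in the dark.
3. Apply a breathable seal and incubate at 1,200 rpm, 27 °C and about 70% humidity.
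4. Read YFP on day three and look for swollen cells. Harvest by about day four, because evaporation alters the medium in longer runs.
5. Clarify the stocks by centrifugation. Titer the seven formerly dim stocks and a few bright ones alongside a flask-grown stock. Titers above 10^8 TCID50/mL are attainable in this format.
6. Start the expression screen with the stocks that have caught up. For any that remain weak, prepare fresh bacmid DNA and repeat the transfection.

There is no reason to remake the whole set.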